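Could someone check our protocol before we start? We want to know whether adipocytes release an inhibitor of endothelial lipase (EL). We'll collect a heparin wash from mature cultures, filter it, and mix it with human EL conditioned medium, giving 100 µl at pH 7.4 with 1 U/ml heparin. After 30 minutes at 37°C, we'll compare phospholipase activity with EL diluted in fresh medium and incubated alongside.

Best answer: Your collection reagent follows the sample into an incubation, while the control waits without it. Components left together keep changing, and an additive that alters the pace also alters the final reading. Root biologists see this with chitin fragments, which roots break down during the assay itself. Adding a chitinase inhibitor slows that loss and makes the same roots appear more sensitive.

Your perishable component is EL, and your additive happens to push the other way. At this dose and temperature, heparin shortens its half-life from about 25 minutes to 15. The evidence is slim and the mechanism unknown, but expect around 25% of starting activity against 44% in the control. You could spend months chasing an inhibitor that the cells never made. You could also miss a real one, since this dose blocks inhibition by ANGPTL3.

Heparin-treated samples need their own time-matched baseline. Put the same wash solution through a cell-free dish and filter, mix it with EL to 1 U/ml, and incubate it for the same 30 minutes. Calculate inhibition as 1 − (activity with cell wash / activity with mock wash), and attribute only that to the adipocytes.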